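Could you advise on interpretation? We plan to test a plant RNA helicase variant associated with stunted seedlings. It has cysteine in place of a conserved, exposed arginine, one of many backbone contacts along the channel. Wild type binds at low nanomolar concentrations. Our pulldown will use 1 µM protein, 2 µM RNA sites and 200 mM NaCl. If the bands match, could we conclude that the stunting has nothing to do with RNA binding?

You would be declaring a function intact from a test that may need only a fraction of it. Systems with a reserve look healthy until the reserve is spent. Bloodstream trypanosomes keep growing with most of their mitochondrial ATPase gone, yet become far more sensitive to a blocker of its ATP supply, possibly because the remaining enzyme cannot cope with scarcity.

Your helicase will be equally well supplied, with RNA far above its dissociation constant. It could lose tenfold in affinity and remain over 90% bound before washing, and you can't count on that salt to expose the difference. You might abandon the right explanation.

Matching bands would show only that binding persists. UPF1 can lose a comparable contact and work poorly in cells, yet pull down almost normally, probably because its other contacts compensate at micromolar concentrations. Not every lab sees such behaviour, so check yours by titrating both proteins against trace RNA in a gel shift. If the midpoints also match, examine binding to protein partners, and include a serine variant to check for disulfide artifacts.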